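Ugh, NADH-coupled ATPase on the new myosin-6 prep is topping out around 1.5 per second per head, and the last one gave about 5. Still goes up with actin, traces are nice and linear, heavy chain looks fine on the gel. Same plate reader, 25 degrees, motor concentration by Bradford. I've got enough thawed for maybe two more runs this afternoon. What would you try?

My best bet is that the new prep has fewer active heads than the Bradford implies. Dead motor looks normal on a gel and still leaves you with linear, actin-activated traces. In order, I'd consider these causes:

1. The active concentration is overestimated. Besides dead heads, Bradford counts free calmodulin and contaminants. Compare heavy chain bands from both preps against BSA standards. To remove heads that bind actin irreversibly, add excess F-actin and 2 mM MgATP, spin at about 100,000 g for 20 minutes in the cold, and requantify the supernatant.

2. The actin isn't saturating, or the buffer has changed. Extra salt from the motor stock weakens actin binding, and calcium can slow myosin-6. Match the old conditions, ideally around 50 mM KCl with 1 mM EGTA, and include a few micromolar calmodulin in case the prep is short of it.

3. ATP regeneration is weak. Myosin-6 is strongly inhibited by ADP, so tired pyruvate kinase or PEP can lower the rate. Replace both if in doubt.

Before spending any motor, add about 50 µM ADP to the assay mix. The A340 should fall within seconds, by about 0.3 for a 1 cm path. Also check the path length, well volume and per-head conversion in your spreadsheet.

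Use the first run for fresh ATP and coupling mix with added calmodulin, at your top actin concentration and twice that if volume allows. Include an actin-only blank and the old prep, if any survives. If both preps are slow, it's the assay, and I'd try fresh actin next. If only the new one is slow, or you have no old prep, use the second run on the spun supernatant, saving some for a gel.

A higher rate per remaining head points to dead motor. No improvement doesn't exclude it, since heads that can't bind actin stay in the supernatant. If it's still near 1.5 after correcting the concentration, I'd make another prep.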